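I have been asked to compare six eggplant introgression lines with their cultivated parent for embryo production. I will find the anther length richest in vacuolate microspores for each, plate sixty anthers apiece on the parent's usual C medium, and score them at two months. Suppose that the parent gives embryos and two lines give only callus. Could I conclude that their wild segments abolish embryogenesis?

The obvious objection is wrongly staged buds, but I am staging every genotype separately.

What bothers me more is that everyone takes a test chosen to suit one participant. When requirements differ, identical treatment mixes up ability with fit to the conditions. I remember this from lung cell culture, where primary alveolar cells need supporting fibroblasts, but those fibroblasts make stem-cell-derived alveolar cells lose their identity markers. Growing both alike understates their resemblance.

Here the parent is on home ground, with 12% sucrose, 2,4-D and kinetin. Any line that needs something else will score too low, and I could blame a wild segment for destroying an ability that is still there. All I could claim is that those lines gave no embryos on C medium.

Eggplant genotypes that only callus on that medium can give direct embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. Nobody knows why, and the evidence covers one family, so I must check mine. I will put all seven genotypes on both media, with three replicates of 15 anthers on each, and record callus and embryos separately. Microspore-derived embryos on either medium would rule out a complete loss.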